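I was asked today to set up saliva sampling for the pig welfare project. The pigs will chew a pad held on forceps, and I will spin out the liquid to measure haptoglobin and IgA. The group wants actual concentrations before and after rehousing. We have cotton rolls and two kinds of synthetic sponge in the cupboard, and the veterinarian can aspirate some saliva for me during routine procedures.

I cannot assume one pad suits both proteins. Fibres may hold back either one, and using identical pads would just reproduce that shortfall every time. I will split each aspirated sample among the three materials and a control with no pad, spin them identically, and assay matched portions together. Recovery is 100 times the pad concentration divided by the control concentration. Each protein gets whichever material recovers it well and consistently, in dilute samples as well as concentrated ones. If those materials differ, each pig chews two pads and I keep the liquids separate.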